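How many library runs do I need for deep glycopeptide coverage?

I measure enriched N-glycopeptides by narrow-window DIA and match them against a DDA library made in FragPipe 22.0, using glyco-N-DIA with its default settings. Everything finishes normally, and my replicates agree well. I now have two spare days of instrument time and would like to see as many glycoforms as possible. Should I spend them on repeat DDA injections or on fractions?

The detail that matters is the default export in version 22.0. It writes a glycan into the library only if that glycan has a UniMod identifier, which can cost close to half of what you identified. Repeats, fractions and larger glycan databases cannot restore the excluded compositions.

Before booking anything, count unique peptide-glycan pairs in your library and divide by the number in your accepted DDA results. Repeat this for each composition, and check those at zero against the builder's UniMod table.

For depth, put your existing DIA files through Byonic, letting it derive precursor mass and charge from MS1. Use two precursors per scan, 10 ppm precursor tolerance, 20 ppm fragment tolerance and a 1% false discovery rate per run. Keep hits that recur across replicates. Relabelling the files as DDA for MSFragger yields next to nothing, while DIA-Umpire preprocessing gives roughly a quarter of Byonic's matches.

That ranking rests on limited evidence, and extra matches do not guarantee correct glycans, so inspect Y ions and monoisotopic assignments for the ones you care about.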